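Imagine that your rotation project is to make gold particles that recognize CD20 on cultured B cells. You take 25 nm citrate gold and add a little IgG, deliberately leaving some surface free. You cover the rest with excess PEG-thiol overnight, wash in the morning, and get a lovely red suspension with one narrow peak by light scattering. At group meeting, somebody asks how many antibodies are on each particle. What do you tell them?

Most of you would quote the mixing ratio, because you picture PEG settling politely into the gaps. But sulfur binds gold strongly, and you have supplied a great deal of it for a whole night. It can probably push the protein off. After washing, you may have no detectable antibody, even though the antibody arrived first. And PEG-coated gold looks just as lovely without it.

So give your antibody its own sulfur anchor. Remember that above everything else today, because it lets you keep something like half of what you add.

First, react the IgG with five-kilodalton orthopyridyl disulfide-PEG-succinimidyl valerate, two and a half linkers per protein, overnight at four degrees Celsius in HEPES-buffered saline, pH 8.6. Second, let that product meet bare gold for two hours, still at four degrees. Try ten antibodies per particle, and titrate so that nothing aggregates. Third, backfill with excess five-kilodalton methoxy-PEG-thiol overnight at the same temperature, and centrifuge to wash.

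Will plain adsorption always fail? No. Reports conflict, and a short or dilute thiol treatment may behave differently. Find out for yourself by carrying unmodified antibody along in a second tube.

Now we count. Absorbance at 450 nanometers, over a one-centimeter path, divided by 1.1 × 10⁹, gives particle molarity. Multiply by volume for moles. Strip those particles with DTT, give them fifteen minutes in SDS at ninety-five degrees, and pellet the metal. Run the liquid on SDS-PAGE and stain fluorescently, budgeting for about 1.2 micrograms of IgG per trillion particles. You need standards with and without PEG, since PEG moves the bands.

Divide the protein mass by its molar mass, and divide again by moles of particles. There is your answer for this batch. If you see no band, your faintest visible standard sets the ceiling. Last, show that the particles bind B cells better than PEG-only gold does.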